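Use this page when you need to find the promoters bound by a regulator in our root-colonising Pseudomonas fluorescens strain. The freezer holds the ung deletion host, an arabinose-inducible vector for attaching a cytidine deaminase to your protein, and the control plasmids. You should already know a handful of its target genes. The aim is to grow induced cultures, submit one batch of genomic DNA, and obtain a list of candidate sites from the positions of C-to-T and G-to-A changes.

Pay most attention to steps 3 and 4, because inducing for longer can leave you with fewer detectable sites.

1. Attach a highly active deaminase through a short linker, at the terminus opposite the DNA-binding domain. The wrong end can eliminate editing, and long linkers can weaken it.
2. Induce three independent cultures at OD600 about 1.0, then dilute fivefold into fresh arabinose medium every 12 hours. The roughly 2.3 generations per passage make edits permanent while keeping competition modest.
3. Store pellets at 0, 12, 24, 36 and 48 hours. Run Sanger reads on several strong and weak targets, recording the most edited base per promoter. You need this curve because heritability does not guarantee accumulation. Editing can turn downward after about a day, even on this gentle schedule. The probable cause, which has not been proved, is that edited cells fall behind in growth and take their harmless edits with them.
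4. Choose the pellets with the highest editing. If you cannot run the time course, take 24 hours and assume that later samples will be poorer. Do not rebuild the plasmid merely because all promoters decline together, since outgrowth would do that too. Repeat the curve whenever the host, enzyme or growth conditions change.
5. Sequence each replicate at about 100-fold coverage and keep only variants found in all three, which removes sporadic mutations.
6. Discard variants present in parent, empty-vector or deaminase-only samples, and be wary of sites that unrelated regulators also yield. These probably reflect background.
7. Search the 100 bases on both sides of promoter edits for a motif, then assay binding directly, because a sizeable share of candidates may fail.
8. Report sites without ranking their affinity, which edit frequency does not measure. A blank promoter may still be bound, particularly by a small repressor.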